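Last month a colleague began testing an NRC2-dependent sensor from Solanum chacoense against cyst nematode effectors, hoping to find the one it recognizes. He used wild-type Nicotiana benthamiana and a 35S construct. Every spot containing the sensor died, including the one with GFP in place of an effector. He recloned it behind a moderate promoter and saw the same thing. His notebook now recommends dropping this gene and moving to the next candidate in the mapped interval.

Dropping the gene is premature. Both attempts kept N. benthamiana's own NRC helpers, which a transferred sensor can activate without an effector, even at moderate expression. A genuine resistance gene could produce exactly these leaves.

He should infiltrate the sensor alone into nrc2/3/4 plants beside wild type. This check is needed because the mismatch has been documented only narrowly. If the knockout survives, he should continue in it, as adding a potato helper to wild type would leave the cause untouched.

There he should try 35S-driven S. chacoense NRCs, NRC2 first, each with and without the sensor. Even a helper from the same species may kill, so he needs one that demonstrably stays quiet and also works with a known compatible sensor and effector.

He can then repeat the screen with sensor, that helper and one effector per spot, starting at an OD600 of 0.2 and scoring three days later. Sensor plus helper should stay green, the known pair plus helper should die, and any hit should vanish when an unrelated sensor replaces his.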